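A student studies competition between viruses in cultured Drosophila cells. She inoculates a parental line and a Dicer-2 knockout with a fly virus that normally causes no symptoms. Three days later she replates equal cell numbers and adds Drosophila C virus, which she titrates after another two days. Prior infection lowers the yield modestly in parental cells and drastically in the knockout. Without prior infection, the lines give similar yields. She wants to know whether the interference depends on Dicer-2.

**1. Most people would first compare the fold reductions and declare Dicer-2 unnecessary. Why does that fall short?**

Dicer-2 helps keep the first virus in check. Without it, a normally quiet infection may wreck the culture, and dying cells make little of any second virus. The knockout could have lost the normal interference mechanism entirely and still give the lowest yield.

Equal plating does not help, because damage can develop after replating. The similar yields without prior infection do not help either, because those wells never met the virus suspected of causing the damage.

**2. What should she do?**

Above all, she should follow both lines with the first virus alone through day five, using microscopy and MTT. Within each line, relative viability is 100 × infected signal / mock signal. Then she should take these steps:

- Match densities at challenge, calculate log10(challenge-only titre / pre-infected titre), and report it beside viability, flagging titres near the detection limit.
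- Add an unrelated challenger. Suppression seen only in damaged cultures suggests a nonspecific effect.
- Try persistently infected cultures, passaged until growth and appearance are normal and titres are stable. The knockout may not survive, and lower virus output means this comparison does not isolate damage.
- Make parental cells her main model. If suitable first viruses exist, compare ones with and without sequence shared with the challenger. Check that any advantage vanishes with an unmatched challenger and that 21-nucleotide RNAs map to both strands of the shared region.

**3. What may she conclude?**

For now, Dicer-2's role is unresolved and damage is the leading untested explanation. Poorer knockout viability would make damage the probable cause of the extra suppression. Only comparable health would let her argue that Dicer-2 is dispensable. The evidence for this concern is correlational and comes from one mosquito virus system, so her own viability measurements must decide.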